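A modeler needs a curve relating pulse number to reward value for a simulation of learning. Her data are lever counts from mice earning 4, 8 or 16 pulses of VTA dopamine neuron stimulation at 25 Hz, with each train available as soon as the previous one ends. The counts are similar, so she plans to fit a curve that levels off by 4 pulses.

Write the observed rate, schematically, as R = min(M, V), where M is maximum pressing speed and V is the rate a train would otherwise sustain. Whenever V exceeds M for every train, R = M. Her plateau could therefore describe movement alone.

Now suppose each train's invigorating effect fades quickly. Imposing a wait L lowers V, and differences emerge once weaker trains drop below M. Too long a wait sends every train to the floor. She should start with L = 1 s and pilot around it, since labs' results conflict: mice can falter at 3 s while rats can persist at 20 s.

Timing L from train offset permits about 300/(D + L) trains in five minutes, where D is train duration in seconds. Short trains are thus more available, so availability cannot explain their lower rates.

Requiring 5–10 presses might also lower V usefully and deserves a pilot, although responding can collapse and the support concerns frequencies in rats. She should fit the curve once rates separate, treating it as specific to that schedule.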